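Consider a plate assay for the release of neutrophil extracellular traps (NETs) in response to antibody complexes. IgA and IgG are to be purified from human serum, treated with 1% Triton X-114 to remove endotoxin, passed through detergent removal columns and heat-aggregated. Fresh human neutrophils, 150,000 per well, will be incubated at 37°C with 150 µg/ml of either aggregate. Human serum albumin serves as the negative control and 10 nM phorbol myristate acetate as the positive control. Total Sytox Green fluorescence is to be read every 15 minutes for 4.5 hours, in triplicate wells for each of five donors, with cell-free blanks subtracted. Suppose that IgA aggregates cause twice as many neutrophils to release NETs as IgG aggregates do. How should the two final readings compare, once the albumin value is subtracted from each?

I want to know whether anything besides NET number differs between these wells and survives the subtraction. The clearest candidate is Triton X-114, which the antibodies encounter and the albumin apparently doesn't. Residual detergent could let Sytox into cells that never made NETs, adding signal to both antibody wells and pulling their ratio towards one.

That would take something approaching 0.005 to 0.01% detergent in the well. As a rough estimate, phase separation leaves a few hundredths of a percent, the columns remove 95% or more of that, and dilution from a stock of a few mg/ml lowers it at least another tenfold. That gives around 0.0001% or less, well short of a permeabilising level.

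Next I wonder whether each responding cell contributes the same fluorescence. Sytox reports accessible DNA, and a neutrophil has the same genome whichever antibody triggered it. Differences in chromatin spreading could alter brightness somewhat, but both stimuli act through Fc receptors on the same donor's cells, and I see no reason for a bias approaching twofold. Nothing is washed away, and the phorbol ester wells should show that there is room above the antibody signals. Ordinary death in fresh neutrophils should be low over 4.5 hours and largely shared with the albumin wells.

Finally, the subtraction removes spontaneous NET release too. If the doubling refers to all NET-forming cells, including spontaneous ones, the corrected ratio will be somewhat higher: illustrative values of 40%, 20% and 4% give 2.25. If it refers to the cells induced by the aggregates, as I read it, the subtraction is the right correction.

I expect the albumin-subtracted final IgA reading to be about twice the IgG reading, compared within each donor.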